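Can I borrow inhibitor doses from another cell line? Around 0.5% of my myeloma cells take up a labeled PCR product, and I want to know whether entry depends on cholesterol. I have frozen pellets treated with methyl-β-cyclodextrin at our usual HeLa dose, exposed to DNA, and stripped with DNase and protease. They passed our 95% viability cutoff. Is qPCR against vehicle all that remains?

Your viability cutoff allows ten times as many damaged cells as you have DNA-competent ones. Leaky cells can retain DNA despite stripping, so they could dominate those pellets.

The treated/vehicle ratio is roughly r + kd/f, where r is residual true uptake, f the competent fraction, d the newly leaky fraction and k their relative load. At equal loads, 4% leakage adds eight to your ratio. Total inhibition subtracts only one.

HeLa doses won't settle this, since a drug that lowers the signal in one line can inflate it in another. Titrate afresh, including nystatin and, for actin dependence, cytochalasin D. Confirm f by confocal imaging after protease treatment, count d with an impermeant dye during the DNA incubation, and judge k by probe brightness. To detect a halving with k near one, you need d well below 0.25%. Failing that, sort intact cells or switch drugs.

Believe cholesterol dependence only if independent drugs repeatedly reduce internal DNA. A big increase leaves it untested. The formula, dye and sorting are unproven precautions, so also check that the DNA-positive percentage hasn't climbed.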